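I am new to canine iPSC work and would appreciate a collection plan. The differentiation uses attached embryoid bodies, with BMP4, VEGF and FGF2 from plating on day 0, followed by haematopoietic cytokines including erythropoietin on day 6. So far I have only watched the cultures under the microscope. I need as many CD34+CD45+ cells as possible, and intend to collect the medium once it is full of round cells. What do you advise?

Fix your harvest at about day 7, while round cells are only beginning to appear. Double positives emerge around the day 6 switch and may be gone by day 9. Waiting for crowded medium gives you more cells, but they are increasingly erythroid and the population you want has passed. Increase the number of wells to increase your yield.

Check your line by staining every day from day 5 to day 9, because this timing rests on one protocol and apparently one line. Measure floating and adherent fractions separately, and pick the day with the highest product of viable cells per well and double-positive fraction. With just one sorter booking, stagger plating to have days 6, 7 and 8 ready.

Emerging cells may still be attached, so provisionally pool the gently dissociated layer with the supernatant, and avoid discarding floating cells on day 6. Sort viable singlets carrying both markers, then check colonies after 14 days in methylcellulose. Expect primitive-like progenitors, as these markers do not prove definitive stem cell identity.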